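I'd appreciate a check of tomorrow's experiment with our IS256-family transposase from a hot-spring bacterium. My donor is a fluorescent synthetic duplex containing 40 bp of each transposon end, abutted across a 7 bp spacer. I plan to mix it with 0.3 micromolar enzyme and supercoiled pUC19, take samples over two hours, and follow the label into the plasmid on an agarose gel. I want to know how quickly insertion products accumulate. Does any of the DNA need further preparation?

Your duplex already contains the joined ends, so this assay measures integration and the plasmid serves only as the target. Go ahead with supercoiled pUC19.

Supercoiling can be a problem when a copy-out/paste-in transposase has to make the Figure-eight junction itself from separate ends on a plasmid donor. For that reaction, you would cut the backbone before adding enzyme. Your synthetic junction bypasses that step, and a supercoiled target is the usual choice for integration. Cutting it could well slow your reaction.

Check on a gel that the plasmid is mostly supercoiled and that the duplex is fully annealed. Start the reaction by adding protein, withdraw equal aliquots with closer spacing early on, and stop each with EDTA and SDS. Digest with proteinase K before loading. Include one tube without enzyme and another without target.

Scan the fluorescence before staining for total DNA. Plot the label in the plasmid products against time, and take the initial slope from the early, linear portion. Report it as the integration rate on supercoiled target under those conditions.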